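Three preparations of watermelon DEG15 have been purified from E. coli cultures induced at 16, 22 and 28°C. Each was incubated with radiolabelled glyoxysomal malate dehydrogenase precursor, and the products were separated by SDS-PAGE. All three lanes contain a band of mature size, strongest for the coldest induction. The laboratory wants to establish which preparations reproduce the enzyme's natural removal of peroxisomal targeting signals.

Start with what makes a band. Its position records where a chain was cut, and that position can be dictated either by the enzyme's selectivity or by a vulnerable spot in the substrate. The malate dehydrogenase junction is such a spot, and even an unrelated cysteine endopeptidase cuts it correctly.

DEG15 appears to have two states, a calcium-favoured dimer that processes PTS2 proteins and a monomer that is a general protease. Either activity predicts the observed band, so its intensity cannot rank native function. Distinguishing them requires substrates that general activity does not readily convert to mature form. The procedure follows from this.

1. Translate radiolabelled thiolase and glyoxysomal citrate synthase precursors, and pellet aggregates at 50,000 × g for 20 minutes. Keep malate dehydrogenase merely as an indicator of proteolysis.
2. Because DEG15 deteriorates even at 4°C, purify it afresh and inspect it on a gel.
3. Mix 10 µL of enzyme with 10 µL of substrate. Since calcium favours the dimer, compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA, at 30°C for three hours and overnight.
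4. Include mature markers to locate products, and buffer and inactive enzyme to expose background cleavage. These conditions are not proven to support native processing, so use plant-derived dimer, if obtainable, to verify them and set thresholds.
5. Measure general activity separately with 0.13% β-casein at 30°C, sampled at 0, 4 and 24 hours.
6. Pass a preparation only if both thiolase and citrate synthase give discrete mature products absent from negative controls. Inhibition by chelators adds confidence.

All three may fail regardless of calcium and calmodulin, perhaps through incomplete folding. The criterion still holds. Test the construct instead in a deg15 knockout plant, retaining its targeting signal, and immunoblot for thiolase and malate dehydrogenase, whose maturation there requires DEG15.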